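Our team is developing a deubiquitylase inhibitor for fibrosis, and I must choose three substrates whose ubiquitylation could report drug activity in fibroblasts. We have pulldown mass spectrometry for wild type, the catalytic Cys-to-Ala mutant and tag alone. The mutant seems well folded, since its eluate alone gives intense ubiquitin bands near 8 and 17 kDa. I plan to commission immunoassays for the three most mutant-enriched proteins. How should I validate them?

Those bands near 8 and 17 kDa are the sizes of free mono- and di-ubiquitin. Trapped conjugates would usually run as a high smear. Your mutant may be plugged with ubiquitin and unable to bind substrates, so its favourite partners could make useless reporters. Hold the assay order.

Return to the intensities and score wild type over tag as a discovery experiment, requiring twofold enrichment at a 5% false discovery rate. Add the hits from mutant over tag. Calculate log2(mutant/wild type) after dividing by bait abundance, and give first place to proteins that wild type consistently recovers and the mutant lacks.

Plugging remains an inference with little precedent, so make each candidate earn its assay. Verify the interaction with endogenous proteins. Next, isolate the ubiquitylated candidate, strip its partners with 1 M NaCl, and compare its ubiquitin signal after incubation with recombinant enzyme or tag alone. Finally, check that your inhibitor changes its ubiquitylation in fibroblasts, since cleavage in a tube does not establish cleavage in cells. Commission assays for those that pass.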